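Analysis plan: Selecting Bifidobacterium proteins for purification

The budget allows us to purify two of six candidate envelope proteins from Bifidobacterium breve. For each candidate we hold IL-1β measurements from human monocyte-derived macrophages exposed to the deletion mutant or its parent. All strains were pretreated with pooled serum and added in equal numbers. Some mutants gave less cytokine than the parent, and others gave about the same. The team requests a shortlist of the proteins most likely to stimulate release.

Ranking will wait for intracellular counts. A poorly ingested mutant could promote an irrelevant protein, while a readily ingested one could hide the best candidate.

**Measurements.** Every strain will be retested with and without serum opsonization. After 30 minutes of synchronized contact and an hour of validated antibiotic killing, washed cells will be lysed and plated. Percent uptake will be 100 × intracellular colony count / inoculum colony count, checked by inside/outside staining. Parallel wells will supply later IL-1β and survival.

**Primary comparison.** We will titrate inocula and compare each mutant with the parent at matched intracellular loads. Serum conditions will be analyzed separately, since opsonization can itself lower IL-1β. We will not rank by cytokine per colony, which presumes linearity.

**Attribution.** Each strain and condition will also receive a verified cytochalasin D uptake block. Wherever release is unchanged, uptake will be rejected as the explanation.

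**Selection.** The two largest reproducible deficits that uptake does not explain will advance. Candidates lacking load data will remain classed as unresolved.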